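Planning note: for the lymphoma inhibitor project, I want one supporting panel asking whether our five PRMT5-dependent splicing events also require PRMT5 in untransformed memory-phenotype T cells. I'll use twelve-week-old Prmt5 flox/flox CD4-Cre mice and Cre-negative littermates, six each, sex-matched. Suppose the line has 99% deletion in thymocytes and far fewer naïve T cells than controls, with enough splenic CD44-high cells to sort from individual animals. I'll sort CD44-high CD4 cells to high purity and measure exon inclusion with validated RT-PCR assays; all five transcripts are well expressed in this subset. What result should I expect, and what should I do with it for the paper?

What you should expect depends on which cells reach your sort gate. The 99% deletion describes thymocytes, while the shortage of naïve T cells suggests strong selection against PRMT5 loss afterwards. In a lymphopenic mouse, the few cells that escaped deletion can proliferate extensively, and that proliferation makes them CD44-high. Because PRMT5 supports T cell survival and expansion, your gate is exactly where escapers should accumulate. They could be most of the sample.

Assay sensitivity is little worry with validated assays and well-expressed transcripts, and littermates take care of background. But neither sort purity nor six animals per group protects against escapers, which carry the right markers and would be selected in every mutant. I would therefore expect near-normal or variably blunted splicing changes even if all five events require PRMT5. That could be misread as evidence that the dependence is lymphoma-specific, implying a therapeutic window you haven't shown.

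You could measure deletion in the sorted cells, but finding a largely intact allele would leave you without a panel. Even with good deletion, you would be comparing selected survivors from a lymphopenic host with memory-phenotype cells that arose in a full compartment, and their different proliferative histories could themselves affect exon inclusion.

For one supporting panel in an inhibitor paper, the risk of a misleading negative is too high, so I would replace the knockout comparison. Sort CD44-high CD4 cells from the Cre-negative mice and split each animal's cells between your inhibitor and vehicle under identical cytokine support. Confirm that symmetric dimethylarginine falls comparably to that in your lymphoma cells, since slowly dividing cells may lose the mark slowly, and harvest before viability diverges. Report the paired inclusion changes as the sensitivity of these events to acute PRMT5 inhibition in untransformed cells.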